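Two soils wetted to the same percentage of their water capacity look equally comfortable for earthworms, but they need not be. The usual percentage suits artificial soil. Natural soils grip water in finer pores, so the same setting can leave worms too dry. A rule fitted to one material brings that material's properties along unannounced.

Exercise.

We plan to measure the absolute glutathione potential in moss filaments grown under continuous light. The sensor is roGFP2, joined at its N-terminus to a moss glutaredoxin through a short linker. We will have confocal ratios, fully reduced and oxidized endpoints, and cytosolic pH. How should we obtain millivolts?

Solution. The conversion needs a midpoint, and the familiar one belongs to a different protein, so it may impose that protein's behaviour on ours. Free roGFP2 is the artificial soil, its customary −280 mV is the percentage, and the fusion is the natural soil. Any difference in midpoint enters every reported potential in full.

Being a catalyst does not make an attached domain harmless. N-terminal GRX1 appears to lower roGFP midpoints by about 5–13 mV, for unproven reasons. GRX1-roGFP2 lies near −290 mV, so the customary value makes its results about 10 mV too oxidizing. With another partner and linker, that is only grounds for suspicion. Titrate the moss fusion beside free roGFP2 in degassed DTT redox buffers at pH 7.0, allowing 2–3 hours. Convert cellular oxidation with the fusion's fitted midpoint, then subtract 59.16 × (pH − 7) mV.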